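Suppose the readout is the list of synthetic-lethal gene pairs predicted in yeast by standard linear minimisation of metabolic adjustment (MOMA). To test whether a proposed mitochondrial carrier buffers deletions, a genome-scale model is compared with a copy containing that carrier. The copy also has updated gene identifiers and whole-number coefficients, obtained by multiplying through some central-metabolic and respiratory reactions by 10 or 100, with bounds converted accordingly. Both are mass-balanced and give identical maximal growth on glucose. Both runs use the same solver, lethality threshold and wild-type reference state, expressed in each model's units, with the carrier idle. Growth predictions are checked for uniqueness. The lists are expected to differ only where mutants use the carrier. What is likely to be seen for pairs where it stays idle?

A deletion first passes through the gene rules to disable reactions. Consistently renamed identifiers disable the same reactions in both models. Multiplying a reaction's coefficients by a factor k, with bounds converted, then preserves the physically feasible states while dividing that reaction's numerical flux by k. With the carrier idle, each mutant therefore has the same options in both models, consistent with the identical maximal growth.

Linear MOMA next chooses among those options by minimising the sum of |v − w| over all reactions, where v is the mutant flux and w is the wild-type reference. For a rescaled reaction, both numbers are divided by k, so its contribution becomes |v − w|/k. Converting the reference preserves the starting point, but the same physical change now costs a tenth or a hundredth as much.

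For example, suppose a mutant can adjust through respiration at a cost of 10, or through an unscaled route at a cost of 3. The original model chooses the second. After respiration is rescaled by 100, the first costs 0.1 and wins, with no carrier involved.

Growth is read from the chosen state, so it can change and cross the shared lethality threshold. Using the same solver and checking uniqueness do not prevent this, because two different objectives can each have a unique answer. Since central metabolism and respiration respond to many deletions, the effect could be widespread. Single-mutant calls can also change, altering which pairs qualify as synthetic lethal.

The lists are therefore likely to differ even for some pairs where the carrier stays idle, with both gains and losses possible and their number unknown until the models are run. Such differences would reflect the reweighted objective and would not show buffering. To isolate the carrier, the copy should be run with each rescaled reaction's deviation multiplied by its factor k, restoring the original objective.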